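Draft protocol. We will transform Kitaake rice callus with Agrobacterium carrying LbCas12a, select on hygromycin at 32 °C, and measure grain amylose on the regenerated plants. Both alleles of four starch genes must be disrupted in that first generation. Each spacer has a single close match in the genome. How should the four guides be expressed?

Comments. Off-target cutting is a small concern with spacers this distinctive. The open choice, though, invites you to omit parts because another component seems to do their job. Such economies can disappoint, since knowing what a component can do says little about how well the assembly works.

Here, Cas12a's ability to process arrays makes ribozymes between guides look redundant. Yet in rice, an array with ribozymes only at its ends can edit poorly even from its own strong promoter, leaving most plants with a working starch allele. Nobody knows why. Near-complete editing comes from combining a dedicated cassette with individual ribozymes, although other labs' results are mixed, so verify it.

1. Express the nuclease and guides from separate strong Pol II promoters, using maize ubiquitin for the guides.
2. Build four hammerhead-crRNA-HDV units and join them by Golden Gate assembly.
3. Raise at least 30 independent lines, and as many for any alternative design with identical spacers.
4. Sequence the targets and count the lines biallelic at all four.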